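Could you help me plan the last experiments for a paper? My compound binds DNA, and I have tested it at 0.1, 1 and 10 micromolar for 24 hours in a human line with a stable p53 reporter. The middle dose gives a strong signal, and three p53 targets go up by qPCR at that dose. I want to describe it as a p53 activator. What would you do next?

First find out whether it still works without p53. Your assays share a weakness: intercalators that dislodge histones, doxorubicin included, can induce integrated reporters independently of p53, and at least one does likewise to cellular targets.

Make a pool of knockout clones from your line and blot for p53 after treatment, when it would normally be easy to see. Rerun both assays in both lines, filling in twofold or smaller steps around 1 micromolar, since the peak may be narrow.

Put bleomycin and CBL0137 on every plate. Bleomycin damages DNA with nucleosomes left intact, so knockout should silence its reporter response. The response to CBL0137 should survive. Reports from different groups conflict, so confirm that your cells behave this way.

Using signals per cell that exceed background, calculate fold change and absolute gain for each genotype. If your compound's effect vanishes in the knockout, call it p53-dependent. Otherwise, report an independent component and look for the histone chaperone FACT moving into chromatin, while measuring γH2AX and p53 serine 15 phosphorylation.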